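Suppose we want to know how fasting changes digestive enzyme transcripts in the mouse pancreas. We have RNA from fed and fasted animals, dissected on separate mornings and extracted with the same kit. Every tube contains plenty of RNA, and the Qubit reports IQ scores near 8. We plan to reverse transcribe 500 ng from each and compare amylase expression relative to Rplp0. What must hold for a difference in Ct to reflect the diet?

Most people would accept the scores and calculate fold changes. To see what that assumes, follow the RNA from tissue to signal.

Pancreatic RNase can begin cutting during dissection. Fragments still contribute to yield, but PCR counts only templates unbroken across the amplicon. If a fraction f survives and each cycle multiplies product by 1 + E, where E is fractional efficiency, the delay d satisfies f × (1 + E)^d = 1. At perfect efficiency, three extra cycles mean eightfold less template. Since f differs between transcripts, normalization need not cancel it.

We therefore need a check that responds to breakage. IQ measures dye binding and can remain high in badly degraded RNA, perhaps because ribosomal fragments stay folded. That explanation is untested, and evidence for the mismatch is slim. It concerns neonatal pig islets, whose day 0 and 1 RNA should be presumed degraded, with an electrophoretic RNA integrity number (RIN) near 2 to 3. Whole pancreas shares the likely culprit, acinar cells, so the procedure follows.

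1. Record each harvest's handling, and treat this acinar-rich material as suspect.
2. Measure RIN on a Bioanalyzer before reverse transcription, or check a denaturing gel for crisp, unsmeared 28S and 18S bands. This step matters most.
3. Require comparable integrity in fed and fasted mice. By convention, 7 upward is good, 5 to 7 is doubtful, and under 5 is poor.
4. Plot raw Rplp0 Ct against RIN at equal input, and set the cutoff above the range where Ct drifts late.
5. Trust IQ alone only if it tracks both RIN and Ct from intact to ruined pancreatic RNA.
6. Replace or drop failures. For irreplaceable samples, shorter amplicons raise f, but the results remain exploratory.
7. Report each group's RIN and exclusions, or declare integrity unconfirmed if only IQ was measured.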